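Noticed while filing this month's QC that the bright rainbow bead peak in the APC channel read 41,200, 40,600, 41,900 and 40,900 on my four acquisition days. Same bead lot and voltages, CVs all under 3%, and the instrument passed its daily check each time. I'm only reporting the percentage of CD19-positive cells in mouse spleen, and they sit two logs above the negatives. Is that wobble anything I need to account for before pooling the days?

No, you can pool the days without any correction. Your bead readings span only about 3%, with a between-day CV of about 1.4%, which is very good stability. A shift that small won't move cells across a gate when the positives are a hundred times brighter than the negatives.

Use the same gating strategy and parent population throughout, such as live singlets, with the CD19 boundary in the gap between the populations. For the QC file, it is enough to note that the APC peak stayed within 2% of its mean of 41,150 and that all daily checks passed.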